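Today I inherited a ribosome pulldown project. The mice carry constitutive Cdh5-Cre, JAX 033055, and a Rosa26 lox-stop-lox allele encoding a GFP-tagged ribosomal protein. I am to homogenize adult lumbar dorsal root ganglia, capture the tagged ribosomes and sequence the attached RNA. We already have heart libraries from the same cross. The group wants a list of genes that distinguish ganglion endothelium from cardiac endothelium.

My beads will capture ribosomes from any cell whose ancestors excised the stop cassette. With this driver, I should assume that includes nearly all dorsal root and nodose sensory neurons, probably because of fleeting embryonic promoter activity. Their transcripts would look like a striking specialization of ganglion vessels. Extra washing cannot remove ribosomes that really carry the tag, and an adult atlas showing no neuronal Cdh5 settles nothing.

The pattern is established for just one Rosa26 allele, so I need to see ours before homogenizing anything. I will section ganglia from several untreated adults, stain for GFP, NeuN and CD31, and divide tagged neurons by all neurons. Vessels will be my positive control, and tag-negative littermates will define background. Stellate ganglia cannot stand in, since their sympathetic neurons escape recombination.

If sensory neurons are tagged, I will move the same allele onto Tie2-Cre, JAX 008863, and confirm tagged endothelium with untagged dorsal root ganglion neurons. Both drivers reach blood lineages, so I must still watch for macrophage transcripts.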